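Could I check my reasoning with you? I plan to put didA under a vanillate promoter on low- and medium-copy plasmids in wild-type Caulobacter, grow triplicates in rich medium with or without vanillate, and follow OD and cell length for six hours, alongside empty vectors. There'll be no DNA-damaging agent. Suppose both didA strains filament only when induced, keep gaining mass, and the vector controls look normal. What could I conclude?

Vanillate induction was developed in Caulobacter itself and relies on the native VanR repressor and on cells tolerating the inducer. Both conditions hold here. Wild-type cells can consume vanillate, but that would weaken induction, and the normal vanillate-treated vector controls exclude the inducer as the cause of filamentation.

The more serious question is whether plasmid expression exceeds the level reached after DNA damage, so that excess protein blocks division artificially. General protein burden would have to be severe to do this and should also slow mass accumulation. Continued growth, with filamentation even from the low-copy plasmid, makes that explanation unlikely. DidA could still exceed its natural level, but this limits claims about its normal role without undermining a test of sufficiency. Filaments also scatter light differently, so OD is only an approximate mass measure, although sustained elongation independently shows growth.

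The supported conclusion is that inducing didA is sufficient to inhibit cell division without applied DNA damage, while growth continues. The experiment does not identify the target, show that the action is direct, or establish that native DidA is required for arrest after damage.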